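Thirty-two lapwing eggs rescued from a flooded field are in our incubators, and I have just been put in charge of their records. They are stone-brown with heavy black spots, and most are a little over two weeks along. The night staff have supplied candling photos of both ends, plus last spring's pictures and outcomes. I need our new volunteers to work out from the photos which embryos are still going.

These pictures are made by light passing through pigment and spots, which can mask vessels and blood rings. If I require vessels, volunteers will call some live embryos dead. I'll point them to the rim of the blunt-end air cell instead. A sharply drawn rim means probably alive, and a fuzzy one means probably dead or infertile. Poor shots get no verdict.

I can't assume this holds for lapwings, so we'll first score last spring's eggs blind at matching ages. An experienced candler will recheck every proposed discard.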